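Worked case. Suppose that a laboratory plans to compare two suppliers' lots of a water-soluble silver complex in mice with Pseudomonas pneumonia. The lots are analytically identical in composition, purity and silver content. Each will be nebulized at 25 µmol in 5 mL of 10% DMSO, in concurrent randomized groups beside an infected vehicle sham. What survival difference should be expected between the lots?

Unequal potency is the natural worry with a second supplier, but the matching analyses dispose of it.

The design also relies on a shared solvent dropping out of a comparison, which fails when the solvent affects treatments unequally. DMSO appears to do this to soluble silver complexes, largely abolishing high-dose protection and inverting the dose response.

To bias a comparison in that way, however, it needs arms that differ in compound or dose. These differ in neither. DMSO may well alter survival, but it will alter it alike for both lots.

Expect no difference beyond sampling variation. Keep the common vehicle and single sham, and report the difference between lots with its confidence interval.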